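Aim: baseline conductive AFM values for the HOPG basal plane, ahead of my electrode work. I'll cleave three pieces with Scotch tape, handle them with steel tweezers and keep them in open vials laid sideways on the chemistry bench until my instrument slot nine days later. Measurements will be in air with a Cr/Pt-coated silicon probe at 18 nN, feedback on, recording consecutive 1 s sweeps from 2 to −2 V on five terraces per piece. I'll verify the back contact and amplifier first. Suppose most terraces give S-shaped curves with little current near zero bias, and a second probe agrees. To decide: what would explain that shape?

Let's start with what we expect from platinum on clean graphite. Graphite is a semimetal, so we should get a substantial, nearly linear current through zero bias. Its low density of states can bend the curve, but it doesn't open a gap. A flat centre suggests a barrier in series.

Could that be a worn or dirty tip? A second probe agreeing makes an individual bad tip unlikely, and we've already checked the back contact and amplifier.

What all three pieces share is nine days in laboratory air. Graphite collects airborne hydrocarbons within minutes to hours, and laying a vial sideways keeps out dust but admits vapour. We need only roughly a nanometre of film to cut tunnelling current by orders of magnitude, and 18 nN need not push through it. Higher bias then drives current across the barrier in either direction, giving us the S shape.

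So our likeliest explanation is an adsorbed contaminant layer, and these values won't serve as a clean basal-plane baseline. We should measure one aged piece, recleave it at the instrument and remeasure within minutes using the same probe and load. We'd expect a much steeper, more nearly ohmic curve.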